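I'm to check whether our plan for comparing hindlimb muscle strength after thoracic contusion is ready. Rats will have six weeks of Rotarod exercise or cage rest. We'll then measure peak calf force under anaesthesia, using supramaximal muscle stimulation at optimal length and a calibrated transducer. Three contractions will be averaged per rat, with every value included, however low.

Accepting every low value makes me pause. If producing a score takes something besides the capacity being measured, subjects lacking that extra look weaker than they are. With Rotarod latency it's willingness: trained, injured rats may not try to grip, and their zeros add scatter and dilute group differences.

For that to happen, though, the animal must have a say in the measurement. Here the rod only supplies exercise. The outcome comes from electrically driven muscle in an anaesthetised rat, which cannot withhold effort.

A low force therefore can't be a refusal. I'll approve the plan as written, average all three contractions, and keep the weak animals in the comparison.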